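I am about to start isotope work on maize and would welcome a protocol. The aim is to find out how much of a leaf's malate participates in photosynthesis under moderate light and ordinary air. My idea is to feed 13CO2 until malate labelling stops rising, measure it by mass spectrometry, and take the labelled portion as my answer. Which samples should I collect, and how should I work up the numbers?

Put most of your effort into the first 20 seconds, and measure aspartate alongside malate. Waiting for a plateau lets slowly labelling malate into your answer, which can end up at least twice what the early samples indicate. Read it as a maximum.

Begin once gas exchange is stable. Stop replicate pulses at 0, 5, 10 and 20 s, at several times between one and five minutes, and again between 30 and 60 minutes. Quantify the unlabelled form (m0) and the labelled forms (m1–m4) of each compound.

Next, make two checks. Aspartate m0 should follow a single decline to less than 10–20% inside two minutes. Also, the rates at which malate and aspartate m1 amounts rise over 0–5 s should add up to net CO2 assimilation or more. The latter tests only your labelling.

Now for the central calculation. Give each 0–20 s sample one point, with aspartate m0 (%) horizontally and malate m0 (%) vertically. Fit a straight line and call its intercept a. Your active percentage is 100 − a, so an intercept of 88 would mean 12%. With total malate T, the amount is T × (100 − a)/100. You are assuming that working malate labels as quickly as aspartate. This is the best default, though it is not established as more accurate, and slower cycle malate would make it too low.

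To describe labelling within that pool, take T × a/100 off the m0 amount and recalculate percentages with m1–m4 untouched. Expect almost no m0 by two minutes and an m1 peak of roughly 75–90%, but don't treat this as proof, since the arithmetic encourages it.

Finally, work out both estimates with confidence intervals. Experience differs from lab to lab, and if yours agree, your original approach is fine. Otherwise, publish the regression figure with its assumption, and give the higher plateau figure as the upper bound.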